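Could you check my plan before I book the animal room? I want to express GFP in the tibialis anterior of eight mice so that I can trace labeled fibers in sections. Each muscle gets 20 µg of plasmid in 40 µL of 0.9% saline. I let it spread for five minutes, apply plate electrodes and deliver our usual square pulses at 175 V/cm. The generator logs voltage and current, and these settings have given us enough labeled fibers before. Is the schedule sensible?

Keep your schedule, including the five minutes for spreading.

A pause is costly when the DNA is in a nonionic carrier such as isotonic sucrose. That carrier briefly lowers muscle conductance, so a fixed current produces a higher voltage and a stronger field. The advantage fades within minutes, probably as ions enter and the fluid disperses, and such injections should be pulsed at once. Your plasmid is in saline, which conducts well from the start, so there is no dip in conductance to catch. Your generator also holds voltage, which means that the setting and the plate gap largely determine the field.

You can proceed in the ordinary way.

1. Anesthetize the mouse under your approved protocol, keep it warm and remove the hair over the muscle.
2. Inject the 40 µL slowly along the muscle, note any leakage and start a timer.
3. Toward the end of the wait, apply conductive gel and place the plates on either side of the injected region. Make sure that the gel does not bridge them, since current would then bypass the leg.
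4. Measure the gap and multiply it by your chosen field. For a gap of 0.4 cm, 175 V/cm requires 70 V.
5. Deliver your usual train at five minutes, using the same interval for all eight mice so that their handling is comparable.
6. Check the log to confirm that the set voltage was reached. An unusually small current suggests poor contact, while an unusually large one suggests a gel bridge.
7. Collect every muscle at the same time after treatment, and section through the injected region.

Since this procedure already labels enough fibers for your tracing, you have no need to buy different electrodes or spend animals on a timing pilot.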